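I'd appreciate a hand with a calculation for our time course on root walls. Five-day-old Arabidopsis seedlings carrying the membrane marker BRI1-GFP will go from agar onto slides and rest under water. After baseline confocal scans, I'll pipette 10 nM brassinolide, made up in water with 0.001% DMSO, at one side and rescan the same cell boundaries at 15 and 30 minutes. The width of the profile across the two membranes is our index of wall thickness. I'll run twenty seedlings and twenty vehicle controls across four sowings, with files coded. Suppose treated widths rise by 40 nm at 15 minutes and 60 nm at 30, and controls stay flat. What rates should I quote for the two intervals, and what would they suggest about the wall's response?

Quote about 2.7 nm per minute for 0 to 15 minutes (40/15) and about 1.3 nm per minute for 15 to 30 minutes (20/15). They suggest a rapid, brassinolide-dependent thickening of the wall that continues at roughly half its initial rate, with two thirds of the measured change complete by 15 minutes.

Shifts of 40 to 60 nm are below confocal resolution, but you don't need to resolve the two membranes to detect a change in their combined profile. Fitting the same boundaries repeatedly and averaging over twenty seedlings can reveal changes of this size. Because the profile includes optical blur, label the rates as changes in your width index. Transfer to water, DMSO and repeated scanning are shared by the flat controls, so they don't explain the rise.

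The early timing fits wall loosening and swelling better than substantial deposition of new material. Calculate both rates for each seedling, give confidence intervals that allow for sowing, and use the paired difference between intervals to support the slowing.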